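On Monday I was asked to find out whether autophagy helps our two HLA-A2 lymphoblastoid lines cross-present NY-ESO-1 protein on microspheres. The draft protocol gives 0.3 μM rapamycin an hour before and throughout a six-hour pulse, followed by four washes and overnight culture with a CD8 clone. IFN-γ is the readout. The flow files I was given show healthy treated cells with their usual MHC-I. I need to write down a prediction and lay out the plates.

I predict less IFN-γ. Washed, rapamycin-treated B-cell lines can stimulate poorly even when the antigen needs no processing, and those reassuring flow files cannot exclude it. Support for this is thin and the mechanism is unsettled, so I will start with a pilot.

Microspheres alone would leave any drop uninterpretable. Each line therefore gets minimal peptide too, with and without drug, diluted to match a subsaturating microsphere response.

For every run I will take R = drug/vehicle IFN-γ, then test D = ln(R microspheres) − ln(R peptide) across runs. Assuming general suppression hits both proportionally, a shared fall with D near zero gives me no processing claim. Even a nonzero D must survive a labelled-microsphere uptake measurement and a second perturbation.

I will schedule about 8(s/d)² + 2 runs for 80% power at two-sided 0.05, with s the pilot standard deviation of D and d the log difference worth detecting. To check carryover, supernatant from washed, treated cells goes onto T cells responding to untreated, peptide-loaded cells.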